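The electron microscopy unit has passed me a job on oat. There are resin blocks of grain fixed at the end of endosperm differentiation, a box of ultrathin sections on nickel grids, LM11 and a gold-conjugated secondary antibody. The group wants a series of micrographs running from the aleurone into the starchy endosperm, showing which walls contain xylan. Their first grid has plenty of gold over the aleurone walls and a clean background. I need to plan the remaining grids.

Gold marks only the xylan that LM11 can reach, just as fluorescence does. My first thought is arabinofuranosidase, but at this stage it leaves three or four layers under the aleurone nearly bare. Those walls label strongly after alkali, probably because it removes acetyl groups that the enzyme cannot. My transect therefore has to come from alkali-treated grids.

I'll swell sections on 2 M urea for 30 minutes, rinse in PBS and try 0.1 M NaOH for 30–60 minutes at room temperature. The evidence is qualitative, and ultrathin sections may need gentler conditions, so I'll vary strength and time and keep the mildest treatment where labeling plateaus on intact sections.

After washing to neutrality, I'll block for 30 minutes in 1% BSA in PBS, apply LM11 for an hour at room temperature and overnight at 4 °C, then wash and add the gold conjugate. Neighboring sections will get enzyme or buffer instead of alkali, so I can compare the same walls. Xylanase digestion of an unmasked section should eliminate the labeling.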